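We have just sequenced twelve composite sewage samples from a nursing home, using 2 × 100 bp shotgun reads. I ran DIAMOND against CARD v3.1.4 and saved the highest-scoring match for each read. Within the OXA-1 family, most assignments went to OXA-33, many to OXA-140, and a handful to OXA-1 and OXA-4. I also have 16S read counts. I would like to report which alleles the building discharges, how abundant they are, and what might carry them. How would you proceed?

Most people would tabulate those four labels separately or pool them as OXA-1. The first choice can count one gene several times over, and the second picks an allele by reputation. Your two leading entries, OXA-33 at 768 bp and OXA-140 at 705 bp, are identical along their lengths to the 831 bp OXA-4. That makes OXA-4 your candidate despite its handful of hits.

Start with the references, because this is what changes the answer most. Align those you hit with every family member in your release, and examine where each begins and ends. Fold any wholly contained entry into the longer allele, retaining all candidates if more than one contains it.

Next, rerun the search so that equal best scores are saved, and divide tied reads by all reads assigned to each label. Ties may well be the majority. Reads that miss the distinguishing sites cannot choose an allele, even at 100% identity.

Your table cannot prove OXA-4, so assemble the twelve samples individually and predict genes. Compare these with complete references, reading the coverage and runners-up too, since a fragment entry can score perfect identity. Accept an allele only when the whole gene singles it out. Then map nucleotide reads back, checking for uniform depth and consistent distinguishing bases. A well-supported minority variant, including real OXA-1, should stay separate.

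For abundance, count every read once against the full gene and calculate (gene reads / 831) / (16S reads / 16S length in bp).

For context, compare per-base depth on the gene and its contig. Agreement supports that placement. A deeper contig suggests that some copies lack the gene, while a deeper gene suggests additional locations. Treat flanking genes as tentative host evidence, because the carrier could be a sewer organism.

In the paper, give the family, the allele you established, and the labels you combined. Wherever assembly fails, call OXA-4 only the likely allele.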